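An antibody to the KPI domain of amyloid precursor protein binds both the secreted protein and its full-length parent. I read today that these barely separate on blots of brain, so a band labelled "secreted" can be partly uncut material. It takes a different test, such as an antibody to the parent's tail, to tell.

The general point I take is that migration alone can't count the species in a band, and the one I'm hoping for gets all the credit.

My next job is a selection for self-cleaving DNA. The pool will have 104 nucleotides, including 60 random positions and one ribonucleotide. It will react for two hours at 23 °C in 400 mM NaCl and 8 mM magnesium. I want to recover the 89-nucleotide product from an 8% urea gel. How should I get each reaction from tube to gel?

I too have a parent and a product to tell apart by mobility. Fifteen nucleotides seems a comfortable gap, but a compact shape can offset the extra length. Intact strands would then enter my slice, inflate the yield and multiply each round, perhaps crowding out the catalysts. The protein's overlap comes with its size, whereas mine depends on preparation, so I can prevent it.

Some guanine-rich strands fold within minutes of cooling if salt accompanies them into urea, and stay that way throughout the run. EDTA alone would leave all my sodium available. I'll quench with 16 mM EDTA, then ethanol-precipitate and wash with 70% ethanol. The pellet goes into 7 M urea with EDTA and no added salt, spends five minutes at 90 °C, and is loaded immediately. At the first sign of a band, I'll label the two ends differently. I'll call it cleavage only if the labels part company.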